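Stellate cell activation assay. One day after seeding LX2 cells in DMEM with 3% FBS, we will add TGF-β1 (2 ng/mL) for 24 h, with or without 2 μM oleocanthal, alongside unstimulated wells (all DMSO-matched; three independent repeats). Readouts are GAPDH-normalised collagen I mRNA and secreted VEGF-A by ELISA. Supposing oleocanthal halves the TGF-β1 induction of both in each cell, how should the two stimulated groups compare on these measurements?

I start with how each readout relates to a single cell. Collagen I mRNA divided by GAPDH is essentially independent of cell number, whereas VEGF-A in the medium is the output of the whole well accumulated over 24 hours. If oleocanthal reduced cell number, the ELISA would therefore exaggerate its effect. To mimic a halved induction, though, it would need to remove roughly a quarter to a third of the cells for a two- to threefold response. At only 2 μM, for one day, in low serum where growth is modest, I expect a much smaller difference. A cell count or total protein measurement at harvest would confirm that.

I also wonder about the reference gene, because TGF-β1 can increase glycolytic gene expression. Both stimulated groups receive it, however, so only a further change caused by oleocanthal matters to their comparison. GAPDH would have to fall by tens of percent to conceal the collagen reduction, and a small drift is more likely.

Then there is the baseline. LX2 cells are already partly activated and make both collagen I and VEGF-A without added TGF-β1. Halving the induction removes half of the increase above that baseline, so the total signal falls by less than half.

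I therefore expect the oleocanthal plus TGF-β1 group to be lower than TGF-β1 alone on both measurements, sitting about midway between the stimulated and unstimulated values. For illustration, a threefold collagen induction would become about twofold, and a doubling of VEGF-A would become about 1.5-fold. Both readouts should reflect the per-cell effect reasonably faithfully.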